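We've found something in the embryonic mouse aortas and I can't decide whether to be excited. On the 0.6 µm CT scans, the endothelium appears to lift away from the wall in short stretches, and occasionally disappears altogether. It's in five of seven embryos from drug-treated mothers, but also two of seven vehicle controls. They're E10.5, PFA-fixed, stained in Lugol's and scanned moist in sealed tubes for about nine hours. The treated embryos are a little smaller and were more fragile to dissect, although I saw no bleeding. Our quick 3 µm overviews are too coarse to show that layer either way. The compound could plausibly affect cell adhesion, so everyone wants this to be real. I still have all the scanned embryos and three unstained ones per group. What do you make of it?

I'd treat it as a preparation or scanning artefact for now, though possibly one the drug makes more likely. It occurs in controls, and five of seven versus two of seven is weak evidence (Fisher's p is about 0.3, before allowing for shared litters).

My first suspect is shrinkage in Lugol's, especially if unbuffered, which could separate layers more readily in smaller, fragile embryos. Next is radiant heat from the nearby source, movement or drying over nine hours, which can deform thin endothelium or blur it until it vanishes. Reconstruct early and late projections separately, if angular coverage allows, since changing gaps implicate the scan.

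Then section two or three scanned embryos per group at the exact sites, including affected controls. Continuous, attached endothelium means the CT misled you. A gap confirms separation, but not when it happened, since heat damage may persist.

Keep the six unstained embryos away from iodine and CT. Cryosection them and stain for CD31 or endomucin, VE-cadherin and laminin, scoring blind at matched aortic levels. Count somites, because developmental delay alone could explain a looser wall. Lifting in these treated embryos, especially with blood cells beneath the endothelium, would be worth getting excited about.

Three per group can't settle it, so confirm across several litters with stage-matched controls, counting each mother as one replicate. Use buffered Lugol's and agarose or cocoa butter support for further scans, and wrap the tubes in a few layers of reflective Mylar to reduce heating. How much that helps is uncertain, so scan a spare from a new control litter wrapped first, then unwrapped.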